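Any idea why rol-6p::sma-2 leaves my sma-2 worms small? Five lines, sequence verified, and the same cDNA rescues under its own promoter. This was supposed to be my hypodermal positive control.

I'd suspect the rol-6 promoter, since your cDNA works and five lines make unlucky arrays improbable. The hypodermis is still the expected site of action, but the collagen promoters rol-6 and dpy-7 can be active there and still fail to rescue a Smad on their own.

1. The timing or level may be inadequate. Expression of rol-6 comes in pulses around the larval molts and falls in adults, when much of the size difference develops. Swap in elt-3 first and try vha-7 alongside it for more sustained expression, keeping the 3' UTR from your working construct. Rescue may be only partial. The advantage of elt-3 for sma-3 varies between labs and may not carry over to sma-2, so compare it directly with your rol-6 and native-promoter lines.

2. Your promoter fragment may be inactive, even though it matches the map. Compare its boundaries with a proven reporter and look for a leftover rol-6 start codon upstream of your own.

3. The dose may be too high, since multicopy collagen promoters can disturb the cuticle and mask rescue. Cross one array into wild type, and if carriers are short or dumpy, reinject at 2 to 5 ng/µl.

Before cloning, measure 30 carriers and 30 non-carrier siblings at mid-L4 and again 48 hours later, because early rescue that fades points to timing. Then inject the new constructs at 10 to 20 ng/µl with SL2::GFP, which reports expression while leaving the SMA-2 C terminus free for phosphorylation. If good hypodermal expression still rescues poorly, co-inject pharyngeal (myo-2 plus marg-1) and intestinal constructs to test whether another tissue contributes. Run these with and without the hypodermal construct, since one that fails alone can still add substantial rescue alongside pharyngeal expression.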